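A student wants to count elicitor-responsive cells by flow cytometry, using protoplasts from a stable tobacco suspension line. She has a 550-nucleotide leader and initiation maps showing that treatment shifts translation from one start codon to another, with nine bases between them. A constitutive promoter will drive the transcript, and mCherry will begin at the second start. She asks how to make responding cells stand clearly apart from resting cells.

She should give the first start a strong Kozak context, add about 15 nucleotides between the starts, and shift the first out of frame, all in one construct.

**Question 1. Why does she need more than the frameshift?**

The frameshift turns the first start into a decoy, but ribosomes that scan past it still make mCherry and brighten resting cells. A stronger context captures more of them. That change alone can still leak, as can a spacer alone, so she should begin with both. She need not assume that a stronger decoy will abolish the response, because elicited bypass can survive it.

**Question 2. How should she assemble the cassette?**

She keeps all 550 nucleotides, since a shortened leader may not switch. Immediately before the first start, she places an adenine-rich consensus with a purine at −3. She inserts five histidine codons and one further base between the starts, giving 9 + 15 + 1 = 25 bases, which is not a multiple of three. She can omit the gene's downstream coding region. Finally, she checks that the junction has gained no start codon and that the decoy frame has no stop before mCherry begins, since termination there could permit reinitiation.

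**Question 3. How will she know that it works?**

She runs mock and elicited samples of the combined, frameshift-only, context-only and spacer-only designs, with in-frame counterparts as positive controls. Autofluorescence can hide weak expression, so she also checks resting cells by immunoblot. Treatment should raise the protein without raising its mRNA. If leak remains or the response is weak, she changes the spacer three bases at a time and tunes the context. These checks matter because the recipe comes from a single leader of unknown mechanism. If hers depends on upstream open reading frames or a downstream hairpin, she should preserve them, and the recipe may not transfer.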